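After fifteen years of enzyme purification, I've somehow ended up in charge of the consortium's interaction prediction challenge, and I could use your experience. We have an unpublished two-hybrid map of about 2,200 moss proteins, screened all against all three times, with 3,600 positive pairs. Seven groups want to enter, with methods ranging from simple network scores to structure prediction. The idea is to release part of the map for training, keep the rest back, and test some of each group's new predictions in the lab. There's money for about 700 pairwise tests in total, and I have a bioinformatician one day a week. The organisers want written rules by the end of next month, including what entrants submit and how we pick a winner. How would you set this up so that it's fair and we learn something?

I'd pick the winner on the withheld map and award a separate prize for new interactions confirmed in the lab, since 700 tests can distinguish only large differences among seven groups.

1. Split the data two ways. Withhold about 200 randomly chosen proteins entirely, then 20% of the remaining pairs, both positive and negative. Score these as separate tracks, because network methods cannot handle unseen proteins. Name the withheld-pair track as the main contest.
2. Release sequences, training results and a list of pairs that couldn't be tested. Allow declared public data, including orthologue interactions, and exclude anyone who has seen the full map.
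3. Require one final ranked list of 5,000 pairs per track, a methods description and archived code. Unlisted pairs tie for last, so structure groups can prefilter. Avoid a live leaderboard, which leaks answers.
4. Exclude homodimers from those lists, the withheld pairs you score and the lab candidates. Self-pairs are positive far more often than pairs of different proteins, and real ones confirm in the lab, so a method favouring them could take both prizes while finding few partners. If groups want to predict them, score a separate list against random self-pairs and self-pairs ranked by training partner count.
5. Score by average precision over all withheld pairs of different proteins, keeping the natural rarity of positives, about 1 in 670 before removing homodimers. Bootstrap over proteins and declare joint winners when the difference is unresolved. Include baselines using partner counts, length-three network paths and orthologue transfer, so you learn whether entrants beat simple tricks.
6. Have each group also rank candidates among pairs not reported positive, and test its top 70 that prove absent from the full map. That takes at most 490 tests, leaving 60 for map positives, 80 for random pairs and 70 for retests. Reduce these numbers if the 700 must cover replicates.
7. Test blind, with groups mixed across plates, and cap each protein at three pairs per group. Prefer an independent assay such as split luciferase, since these pairs have already been missed three times by two-hybrid. Fix the threshold beforehand, and judge hit rates against the map positives, of which perhaps only a quarter will confirm.

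Spend your bioinformatician's days on the split, baselines and scoring script, and run a dummy submission before freezing the rules. Get written agreement on confidentiality, authorship and publishing every result before releasing any data.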